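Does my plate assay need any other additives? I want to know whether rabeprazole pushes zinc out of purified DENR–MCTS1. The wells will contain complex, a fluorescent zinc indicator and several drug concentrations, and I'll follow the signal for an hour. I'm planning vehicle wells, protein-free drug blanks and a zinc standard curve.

Your readout is released zinc, so nothing depends on the drug staying attached to DENR. Adding N-ethylmaleimide alongside rabeprazole azide is useful when you need to see the conjugate on a gel, where uncapped complex gives a weak target band and signal on MCTS1. Here it would confound the measurement, because it liberates zinc by itself over time. Leave it out and run the plate as designed. Subtract the drug blanks, convert fluorescence using your standards, and report zinc release above vehicle.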